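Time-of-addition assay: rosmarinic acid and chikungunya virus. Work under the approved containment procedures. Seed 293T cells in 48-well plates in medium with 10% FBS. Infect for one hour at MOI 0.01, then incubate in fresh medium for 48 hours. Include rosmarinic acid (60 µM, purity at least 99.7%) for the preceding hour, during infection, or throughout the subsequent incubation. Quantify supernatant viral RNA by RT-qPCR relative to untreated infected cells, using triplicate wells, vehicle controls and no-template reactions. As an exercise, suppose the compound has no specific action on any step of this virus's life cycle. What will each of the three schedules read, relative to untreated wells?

With no specific antiviral action, the compound could lower supernatant RNA only by harming the cells or interfering with the measurement. The pretreatment and co-treatment schedules each expose the cells for just one hour, followed by two days in fresh medium, so neither should leave a lasting effect.

The post-treatment schedule deserves more thought, because it exposes the cells for 48 hours and no viability measurement is listed. Fewer healthy cells would release less virus, which could resemble inhibition after entry. For that to happen, 60 µM would have to be appreciably toxic or cytostatic to 293T cells. This is roughly 22 µg/mL of a polar compound that is negatively charged at culture pH, enters cells poorly and partly binds the albumin in 10% FBS. Rosmarinic acid generally needs concentrations in the hundreds of micromolar or above to do substantial harm to robust cell lines. Its catechol groups can generate some peroxide in medium, but a serum-fed monolayer should clear what forms gradually at this dose. Enough cell loss to shift viral yield clearly is therefore unlikely.

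The measurement should also be unaffected. RNA extraction removes most residual compound before RT-qPCR, and impurities at 0.3% amount to only about 0.2 µM, assuming similar molecular weights. The vehicle wells account for any solvent effect. Ordinary scatter will remain, since half a qPCR cycle corresponds to about 1.4-fold, and replicate infections also vary.

**All three schedules should read about 100% of untreated infected wells**, or a relative RNA level near 1. Treatment before, during and after infection should each be indistinguishable from vehicle within replicate variation.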